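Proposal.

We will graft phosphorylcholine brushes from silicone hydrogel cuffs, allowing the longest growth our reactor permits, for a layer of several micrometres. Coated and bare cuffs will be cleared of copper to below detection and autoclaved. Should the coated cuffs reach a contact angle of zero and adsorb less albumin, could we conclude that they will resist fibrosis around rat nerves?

Review. Catalyst toxicity would be most reviewers' concern, but the copper clearance answers it. Mine is that the strongest setting has been chosen with nothing milder for comparison. Extra drive can spoil the product it was meant to increase. In yeast, two strong DNA nicks flanking a gene array can add fewer copies than a strong and a weaker one, possibly because simultaneous breaks obstruct repair.

Maximal growth could similarly cost you tissue tolerance, while both bench tests promise success.

The conclusion would not follow. On poly(vinyl alcohol) in mice, micrometre brushes wet fully yet can scar far more than bare gel, probably owing to roughness. Smooth chains of about ten units can prevent encapsulation with almost unchanged wetting. Your cuffs may behave alike, so please add a batch made with sacrificial initiator at a tenth of the monomer concentration. Verify surface phosphorus, require roughness no greater than that of bare cuffs, and compare capsule thickness for all three surfaces in animals.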